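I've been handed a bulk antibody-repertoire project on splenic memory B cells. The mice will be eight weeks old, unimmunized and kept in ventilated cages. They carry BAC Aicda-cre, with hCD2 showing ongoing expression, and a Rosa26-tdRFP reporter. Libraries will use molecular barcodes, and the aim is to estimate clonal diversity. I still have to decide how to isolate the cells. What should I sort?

The easy choice is red cells without hCD2, but then membership hangs on one indicator. An indicator responds to anything able to set it off, whether or not its users had that thing in mind. Water testers meet this with Legiolert, where unrelated bacteria can cloud a well and be reported as *Legionella pneumophila*.

What else sets off mine? Developing B cells can make enough Cre to turn red permanently, with no visible hCD2. Dropping CD93⁺ cells won't help once they've become mature naive cells, and in mice this young they may be the majority of labeled cells. Their many unique, unmutated receptors would make memory seem too diverse and too little mutated.

The evidence from different labs is mixed, so I need our own number. I'll stain a few spleens and see how closely the red fraction of transitional T2 cells approaches that of mature non-germinal-center cells. The closer it is, the less the label means. For the libraries, I'll start from CD93⁻CD38⁺GL7⁻RFP⁺hCD2⁻ B cells and keep only IgM⁻IgD⁻ cells staining for IgG or IgA. I'll give up IgM memory and report the diversity as that of switched memory.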